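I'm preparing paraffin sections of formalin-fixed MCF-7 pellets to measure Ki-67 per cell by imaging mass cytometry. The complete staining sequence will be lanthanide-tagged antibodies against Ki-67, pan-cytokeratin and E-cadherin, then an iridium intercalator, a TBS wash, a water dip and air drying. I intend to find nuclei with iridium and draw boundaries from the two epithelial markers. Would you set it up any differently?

Your sequence can stay as it is. Pellet sections develop mixed metal flakes when the iridium and TBS steps are followed by silver nitrate. Yours receive no silver, so those deposits cannot form, and they give you no reason to replace either the intercalator or the buffer.

Stain and acquire as usual. Scale the cytokeratin and E-cadherin images to 0–1 using each one's 0.5th and 99.5th percentiles, and average them. Segment on that composite together with iridium, then measure Ki-67 in the resulting cells.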